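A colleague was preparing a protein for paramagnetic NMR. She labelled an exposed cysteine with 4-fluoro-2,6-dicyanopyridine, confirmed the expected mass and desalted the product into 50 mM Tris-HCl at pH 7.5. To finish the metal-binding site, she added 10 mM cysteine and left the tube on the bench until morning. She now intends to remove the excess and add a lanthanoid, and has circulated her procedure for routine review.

The metal should wait, because this sample probably still carries two unreacted nitriles. Her conditions would be reasonable for related cyanopyridine ligations, but free cysteine adds far more slowly to protein-bound dicyanopyridine, and the reaction depends on salt. Adding NaCl alone is unlikely to rescue it, since below 100 mM aminothiol it tends to stop after one addition.

She should repeat the incubation with both 0.5 M cysteine and 300 mM NaCl. The mixture should also contain 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, which keeps cystine from precipitating. After adjustment to pH 7.5, it needs 30 minutes at 25 °C.

Her earlier mass check established only that the pyridine was attached, so she needs another. Relative to unlabelled protein, gains of 127, 231 and 335 Da mean zero, one and two condensations. Only the last justifies moving to low-salt NMR buffer.

Evidence for the size of the salt effect is limited. If her protein needs gentler treatment, she should follow the mass over time at several salt and cysteine concentrations.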